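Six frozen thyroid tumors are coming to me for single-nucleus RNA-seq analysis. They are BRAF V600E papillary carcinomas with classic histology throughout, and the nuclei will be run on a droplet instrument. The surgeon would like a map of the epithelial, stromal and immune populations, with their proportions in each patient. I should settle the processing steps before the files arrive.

Frozen thyroid tumors make me think twice about the mitochondrial filter. In some anaplastic carcinomas, a high-mitochondrial cluster takes in most of the nuclei, including probable malignant ones, and cutting at 5% could cost much of the cancer. These tumors, however, are BRAF-mutant papillary carcinomas with no anaplastic component. That type shows little of the pattern, so the reason for loosening the filter is absent. Nuclei have no mitochondria, and the ordinary rule fits.

1. I'll confirm that each specimen has an RNA integrity number of at least 7, so that degraded material doesn't muddy the comparison between patients.
2. I'll count intronic as well as exonic reads, because much nuclear RNA is unspliced.
3. I'll correct ambient RNA in each library. Thyroglobulin transcripts floating in the suspension can give immune or stromal nuclei a false thyroid identity.
4. I'll remove doublets, which could otherwise look like intermediate cell states.
5. I'll apply our normal UMI and gene thresholds and discard profiles above 5% mitochondrial counts. Trimming debris or a small tail resembling the retained nuclei costs me no population. The routine quality plots and the numbers removed will go in the report.
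6. I'll normalize with SCTransform, run principal component analysis and cluster, looking at how patients and preparation batches are spread across the clusters.
7. I'll name the clusters from several markers each. PAX8, NKX2-1 and EPCAM will identify thyroid epithelium, COL1A1 and DCN fibroblasts, and PECAM1 and VWF endothelium. For immune cells, I'll use PTPRC along with subset markers.
8. I'll calculate proportions for each patient and describe them as shares of recovered nuclei, since isolation doesn't recover every cell type equally.

The standard pipeline suits this project, and I'll run all six tumors with the 5% cutoff.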